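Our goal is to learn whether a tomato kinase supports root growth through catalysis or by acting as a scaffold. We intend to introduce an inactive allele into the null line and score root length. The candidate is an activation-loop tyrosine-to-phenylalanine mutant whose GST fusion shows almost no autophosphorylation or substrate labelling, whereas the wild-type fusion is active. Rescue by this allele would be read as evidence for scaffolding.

That inference depends on the allele being inactive, which will be checked before transformation. A mutant that fails on GST can work on MBP, with wild type giving no warning under either tag. Rescue could then come from ordinary catalysis. How often this happens is unknown, and reassaying the GST protein cannot exclude it.

We will first purify the candidate, wild type and a catalytic-site dead control under both tags in parallel, also preparing tag-free portions. Using matched molarities and linear time courses for both reactions, we will calculate (candidate rate − dead rate) / (wild-type rate − dead rate) per format.

The candidate will advance only if this fraction remains near zero across formats and separate purifications. Otherwise, we will use the catalytic-site mutant, provided it shows only background activity in every format.

Plants will express the chosen allele from the native promoter and be compared with wild-type rescue lines of similar protein abundance. Restored growth would support a noncatalytic role. Failed rescue would not prove that catalysis is needed, since the mutation might also disrupt regulation.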